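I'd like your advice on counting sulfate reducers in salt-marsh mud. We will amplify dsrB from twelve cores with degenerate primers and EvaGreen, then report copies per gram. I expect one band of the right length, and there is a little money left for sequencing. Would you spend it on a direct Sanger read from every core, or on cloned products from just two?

Direct reads are the usual confirmation, but they hide individually rare sequences. With groundwater assA, band and read can look right while most clusters from reamplified product remain unconfirmed. That doesn't quantify inflation, and for dsrB it is a risk to check.

Choose cloning. Use original product, without more PCR, from a high-count core and a background core. Search about 20 clones each against a general database as DNA and protein, reading the annotations. If most are dsrB and there are no extra bands, keep the counts. Otherwise, report apparent copies, possibly inflated, without calling them conservative.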